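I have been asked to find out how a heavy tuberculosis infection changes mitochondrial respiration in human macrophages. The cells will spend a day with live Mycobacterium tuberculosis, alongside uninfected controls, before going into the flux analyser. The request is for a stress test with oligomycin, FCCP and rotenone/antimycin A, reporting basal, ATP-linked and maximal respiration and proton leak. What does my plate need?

Most of all, I need a background I can trust. Normally I would subtract the oxygen consumption rate (OCR) left after rotenone/antimycin A. In heavily infected cells like these, though, earlier FCCP inflates that reading, possibly through an NADPH oxidase burst. It can finish above the starting baseline, which would give me negative basal respiration and negative proton leak.

So I need matched wells that go from baseline to oligomycin to rotenone/antimycin A without ever seeing FCCP. Their last rate is my background. I can't borrow it from the uninfected controls, since heavy infection itself raises non-mitochondrial OCR.

Within each condition, basal respiration will be baseline OCR minus that background, and proton leak will be post-oligomycin OCR minus the same number. ATP-linked respiration is just the fall after oligomycin, so I can leave it alone.

I still need FCCP wells for maximal respiration. The background at their peak could differ from either final reading, so I'll subtract each in turn and see whether my conclusion holds. I'll draw the plate with both sets of wells for every condition, controls included.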